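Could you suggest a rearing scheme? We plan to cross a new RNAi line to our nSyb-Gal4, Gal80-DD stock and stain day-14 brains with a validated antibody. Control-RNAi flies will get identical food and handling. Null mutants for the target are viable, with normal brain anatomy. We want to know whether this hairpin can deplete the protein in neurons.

Any general effect on staining from trimethoprim, which stabilizes Gal80-DD, is covered by your identically fed controls.

What catches my eye is the use of a repressor as an off switch. Such switches often pass enough activity to produce effects before anyone intends. Indeed, at 25°C this one only partly contains nSyb-Gal4, so developmental damage can be mistaken for adult decline. That is why studies of adult onset need 18°C rearing, with day-1 climbing and cellular checks.

For that leak to mislead, however, your conclusion must depend on when knockdown began. You ask only whether the hairpin removes the protein, and depletion that starts in larvae answers that equally well.

Rear on 1 mM trimethoprim at the usual 25°C, move newly eclosed adults to plain food, and stain both genotypes together on day 14, imaging them with the same settings.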